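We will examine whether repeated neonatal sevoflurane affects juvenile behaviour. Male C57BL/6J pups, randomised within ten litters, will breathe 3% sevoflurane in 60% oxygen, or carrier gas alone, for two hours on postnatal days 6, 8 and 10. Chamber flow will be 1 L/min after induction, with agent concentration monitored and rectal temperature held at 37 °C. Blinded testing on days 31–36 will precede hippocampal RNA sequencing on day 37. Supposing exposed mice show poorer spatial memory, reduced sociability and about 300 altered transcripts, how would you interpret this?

The comparison isolates sevoflurane only to the extent that everything else cancels. Both groups share litters, 60% oxygen and two hours away from the dam, and temperature control removes anaesthetic hypothermia. Breathing does not cancel, because only the anaesthetised pups have their ventilation depressed.

To explain lasting deficits by itself, that depression would probably need to cause sustained hypoxaemia or marked acidosis. However, 3% sevoflurane is around or below the concentration needed for surgical immobility at this age, and 60% oxygen gives a wide margin: even doubling alveolar carbon dioxide leaves alveolar oxygen above roughly 300 mmHg. A flow of 1 L/min also far exceeds the pups' carbon dioxide output, roughly a few millilitres per minute at most, so rebreathing should be slight. Oxygen does not prevent carbon dioxide retention, and some respiratory acidosis is plausible. At this depth and duration, it is more likely a contributor than the main cause. Blood gases from separate pups at the end of an exposure would establish its size.

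Behavioural testing might also fail to cancel, since mice that perform differently have somewhat different experiences before tissue collection. Most activity-driven transcription subsides within hours, however, and both groups undergo the same tests, so this is unlikely to account for most of 300 changes measured the following day.

The likeliest interpretation is that repeated neonatal sevoflurane anaesthesia impairs juvenile spatial memory and sociability in these male mice, with altered hippocampal gene expression nearly four weeks after the last exposure. The conclusion applies to this regimen in 60% oxygen, and near-normal blood gases would strengthen the case for a direct drug action. The transcripts are candidates for follow-up, since they could reflect causes of the behaviour, consequences of it or shifts in cell composition.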